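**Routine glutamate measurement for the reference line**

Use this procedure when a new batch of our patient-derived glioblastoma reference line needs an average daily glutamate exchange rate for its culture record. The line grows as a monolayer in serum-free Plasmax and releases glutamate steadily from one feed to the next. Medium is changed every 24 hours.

1. Keep the usual endpoint, because steady release exhausts nothing. Timing matters in glioblastoma monolayers that clear their roughly 100 µM glutamate within about 3 hours, making next-day samples reflect supply. Labs differ on this, so check consuming lines with early samples.
2. Collect medium at 0 and 24 hours, including identically coated cell-free wells to capture background change.
3. Subtract that change from the culture's rise to isolate the cells' contribution.
4. Multiply by volume and divide by protein and 24 hours, so that batches are comparable. Record this as average net release.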